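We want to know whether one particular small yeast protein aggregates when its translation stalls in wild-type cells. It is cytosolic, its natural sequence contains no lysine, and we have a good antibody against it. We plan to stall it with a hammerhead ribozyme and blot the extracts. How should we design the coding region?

A stalled chain without lysines brings to mind the side effects of substitution: residues exchanged for one reason may have been holding something else together. Replacing tyrosines to prevent phosphorylation of a bacterial kinase probably also breaks a contact between its subunits.

Among stalling reporters, GFP stripped of lysines accumulates poorly, possibly from misfolding, and shows no aggregates in plain extracts when stalled at rare arginine codons. Hence the use of the more tolerant Protein A ZZ domain with a ribozyme.

But such damage requires a substitution, and your protein has no lysines to replace. Its behaviour is also the very thing you want to measure. Use its native coding sequence, omit the stop codon, and join it to the ribozyme through a lysine-free junction. Clear lysates gently and blot the whole gel as usual.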